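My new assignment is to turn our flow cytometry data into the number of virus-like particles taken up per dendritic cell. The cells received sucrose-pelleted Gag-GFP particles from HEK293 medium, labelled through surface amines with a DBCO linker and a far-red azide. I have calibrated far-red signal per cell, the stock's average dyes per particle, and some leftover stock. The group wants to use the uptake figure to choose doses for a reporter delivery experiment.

Dividing cell signal by average dye load only counts VLPs if the dye follows VLPs. The pellet will also contain extracellular vesicles, which can take nearly all the label even as a minority from the same cells. I could end up choosing VLP doses from vesicle uptake, so I need to locate the dye first.

1. I'll count green and total particles by nanoparticle tracking, giving the vesicle fraction f = 1 − green/total.
2. I'll correct the stock average against a reaction lacking DBCO to get M.
3. I'll label mock-transfection vesicles to get their load, E, keeping vesicle concentration and chemistry the same. Culture history must match too, since it can shift labelling roughly twofold.
4. I'll estimate VLP load as (M − fE)/(1 − f) and propagate the errors, assuming the mock vesicles are representative.
5. I'll image the stock, scoring Gag spots with dye within 200 nm and comparing their brightness with dye-only spots.

If both checks point to vesicles, these data cannot give VLP uptake. I'll then repeat the assay with a readout tied to Gag itself.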